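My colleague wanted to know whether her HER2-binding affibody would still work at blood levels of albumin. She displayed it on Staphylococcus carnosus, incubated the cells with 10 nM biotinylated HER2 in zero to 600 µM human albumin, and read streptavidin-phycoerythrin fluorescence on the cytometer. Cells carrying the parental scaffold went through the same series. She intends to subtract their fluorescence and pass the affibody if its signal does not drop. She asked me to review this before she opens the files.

Fluorescence in this assay comes from captured target, and concentrated albumin can increase it without affecting non-binders. Her scaffold subtraction would miss that increase, so an unchanged signal could conceal competition. She should repeat the entire series alongside an unrelated HER2 binder with no albumin affinity, dividing each background-subtracted, display-normalized curve by its albumin-free value. A shared climb with flat negatives means binding is retained, but does not establish better affinity. Lagging behind the reference suggests possible competition. The effect is thinly documented, so her reference must show how large it is here.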